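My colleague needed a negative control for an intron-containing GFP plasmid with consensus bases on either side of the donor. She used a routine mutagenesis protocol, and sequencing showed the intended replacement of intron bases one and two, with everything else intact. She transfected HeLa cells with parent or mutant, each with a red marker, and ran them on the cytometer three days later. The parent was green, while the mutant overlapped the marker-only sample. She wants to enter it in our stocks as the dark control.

Her interpretation is sound, and the plasmid can go into the stocks. The design that causes trouble in this setting is a single donor substitution between consensus flanks. That can leave a sizable fluorescent population, probably because the flanks still support U1 binding and each cell carries many templates. She replaced both donor bases, so her construct already has the two hits needed to switch it off. Darkness is the expected outcome, and no further mutation is called for.

Her controls also address the ordinary alternatives. The parent shows that the reporter works in these cells, the red marker identifies cells that took up DNA, and sequencing excludes an accidental coding mutation.

For the record, she should select red cells, apply the same green gate to all samples, and save both percent positive and intensity with the plasmid map. She can then run it beside the parent in future assays. If she later wants to say what happens to the transcript, she will need RT-PCR, but the flow data are sufficient for its use as a dark control.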